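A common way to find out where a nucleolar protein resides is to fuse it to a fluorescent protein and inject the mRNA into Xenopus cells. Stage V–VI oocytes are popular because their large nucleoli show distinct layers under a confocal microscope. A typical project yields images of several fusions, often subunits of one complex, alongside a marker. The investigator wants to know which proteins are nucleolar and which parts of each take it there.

The nucleoli of a full-grown oocyte were built before the tagged protein was made, so the images report only whether a newcomer can join them. A true resident may show no enrichment, probably because its sites are filled and seldom vacated. Partners can therefore disagree: Gar1 and Nhp2 accumulate, while dyskerin (Dkc1) and Nop10, from the same complex, do not detectably do so.

Choose the cell accordingly. Study dyskerin in embryos, where it does accumulate. For other stable core subunits the evidence is thin, so pilot both systems.

Begin with the full-length fusion and a fibrillarin control. Give oocytes about 1 ng of mRNA and wait one to three days. Give one- or two-cell embryos 100–500 pg, titrating to the lowest clearly visible dose, and image after gastrulation. In unwashed nuclei, divide nucleolar by nucleoplasmic intensity after subtracting background. A value near or below one means no enrichment. If an intact, nuclear fusion fails in oocytes while the control works, move it to embryos. Test truncations only where the whole protein accumulates.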